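Cycloheximide is meant to hold ribosomes still so that their partner proteins can be detected beside them. A long, heavy dose can instead reduce that signal, probably because the cell responds by halting the start of translation.

Pipetting is meant to separate cells for electrical recording. In the fragile BeHAPe line, it also raises membrane blisters that hinder the electrode's seal. In both cases, preparation changes the living thing being prepared.

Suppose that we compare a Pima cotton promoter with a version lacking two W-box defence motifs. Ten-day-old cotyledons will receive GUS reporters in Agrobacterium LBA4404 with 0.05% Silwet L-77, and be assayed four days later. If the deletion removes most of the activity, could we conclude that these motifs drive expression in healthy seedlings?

Here too, a preparatory step acts on tissue that can react, and the reaction may pass for its resting state. Bacteria and surfactant correspond to the drug and the pipette, and wound signalling to the altered cell. The intact promoter may therefore read high, making motifs that answer infection seem necessary for everyday expression. Unlike the drug, however, the bacteria cannot be omitted, so we need a compromise.

In upland cotton cotyledons, LBA4404 gives roughly ten times the activity of GV3101 and four times that of EHA105, and is the first choice for faint signals. Both it and Silwet increase wound transcription, so EHA105 with 0.01% Tween 20 is preferred for stress questions. Pima may rank the strains differently. Compare all three with Tween, measuring GUS and a wound marker against untreated seedlings, then repeat the deletion under the mildest conditions that give a clear signal.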